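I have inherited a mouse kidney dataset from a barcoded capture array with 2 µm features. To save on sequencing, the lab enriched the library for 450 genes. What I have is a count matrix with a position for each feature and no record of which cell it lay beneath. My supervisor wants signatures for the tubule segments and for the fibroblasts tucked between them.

Pooling features into squares and running independent component analysis should work. Pooling only to cell size, though, risks counts so thin that components describe individual genes. Around 40 µm, fibroblast genes have a better chance of varying together, and the algorithm can unmix them from tubules. This array's limit is unknown, so I will fit normalized counts at several widths between 10 and 90 µm. Genes loading three or more standard deviations from a component's mean count as contributors. I will choose a width clearly above where one-contributor components proliferate, keeping the anatomy I need visible.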